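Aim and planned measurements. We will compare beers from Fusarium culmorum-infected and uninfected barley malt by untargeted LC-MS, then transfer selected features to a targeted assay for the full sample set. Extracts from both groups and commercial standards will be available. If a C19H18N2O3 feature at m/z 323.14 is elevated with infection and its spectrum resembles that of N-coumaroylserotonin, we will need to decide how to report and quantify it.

Transitions are normally chosen from the presumed compound's standard, which risks missing this feature. In small-scale lager from heavily inoculated barley, it is not N-coumaroylserotonin: retention differs, and 131.05 replaces the standard's 147.04. Before naming it, we will therefore acquire MS/MS of 323.14 with and without spiked standard, comparing retention and acyl ions. Agreement in retention and diagnostic fragments will justify a standard-based method. A separate peak yielding 131.05 will be reported as a putative oxygenated cinnamoyl-serotonin derivative. We will then try 323.1 → 131.05, adopting it only after checking sensitivity and selectivity in both beer groups.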